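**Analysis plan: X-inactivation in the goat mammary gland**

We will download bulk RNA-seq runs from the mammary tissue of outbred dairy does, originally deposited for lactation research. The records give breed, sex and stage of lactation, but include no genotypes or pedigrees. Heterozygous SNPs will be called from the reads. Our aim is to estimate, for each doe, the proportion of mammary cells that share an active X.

Unequal X-linked allele counts arise when most cells silence the same X, but also when a whole library is imbalanced, perhaps through pooling, contamination or chimerism. Both can give tight estimates that survive bias filtering, so we will use autosomes to separate them.

After mapping-bias correction, we will keep each gene's deepest SNP having ten reads per allele and a cross-sample mean reference fraction of 0.40–0.60. Pseudoautosomal and escape regions will be omitted. Reference fractions will be folded as x = max(r, 1 − r), and at least ten SNPs fitted by maximum likelihood to Normal(x; μ, σ) + Normal(x; 1 − μ, σ), with μ in 0.5–1.

The identical pipeline, from calling onward, will run on the two autosomes nearest the X in length. **Any sample reaching 0.60 on either will be excluded.** Because this cutoff is empirical, we will verify that typical autosomal values lie at 0.50–0.60.

Only passing does will have μ reported as an approximate cell fraction, without parental origin. Near-complete skew will be missed because we lack DNA.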